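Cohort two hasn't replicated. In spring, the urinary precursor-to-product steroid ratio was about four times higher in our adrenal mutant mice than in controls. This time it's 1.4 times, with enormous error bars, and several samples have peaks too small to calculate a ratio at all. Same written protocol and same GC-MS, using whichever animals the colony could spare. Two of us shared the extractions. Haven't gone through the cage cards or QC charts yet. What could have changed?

My best bet is a different mix of animals, with weak peaks adding noise to the ratios. Start with the cage cards and QC charts, then plot internal standard areas by extractor and date.

1. The animals may differ. Sex and age strongly affect mouse steroid metabolism, as do stress and collection time. Normal QCs and internal standards point this way. If your product is tetrahydrocorticosterone, check whether the missing peaks are from males, since it can be undetectable even in wild-type males. If so, keep the ratio for females and compare males by precursor normalized to creatinine. Compare within sex and age, and regenotype any mutants that resemble controls.
2. The urine may have been too dilute or scarce. Expect normal internal standards with low creatinine and uniformly small steroid peaks. Extract more, pooling collections from each animal if necessary.
3. Your preparations may differ. Low internal standards for one person suggest extraction losses or moisture during derivatization. Have both of you extract one pool in triplicate. Check the enzyme lot too, since unconjugated internal standards won't reveal failed hydrolysis.
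4. The GC-MS may have lost sensitivity. If standards are also weak, replace the liner, trim the column and check the tune.

If any spring urine remains, extract it alongside cohort two. Recovering the fourfold difference points to the new animals or their collection.

Treat missing peaks as below quantification, because dropping samples with little product could remove your most affected mutants. If nothing explains it, run age- and sex-matched littermates, allowing for spring having overestimated the effect.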